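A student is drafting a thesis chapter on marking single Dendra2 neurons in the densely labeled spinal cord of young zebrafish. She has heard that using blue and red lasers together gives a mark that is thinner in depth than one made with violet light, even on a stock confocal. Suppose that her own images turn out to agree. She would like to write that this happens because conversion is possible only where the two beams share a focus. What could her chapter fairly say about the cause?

Photoconversion extends above and below the plane being viewed, so in packed tissue 405 nm light can mark neighbors whose processes then seem to belong to the target.

Question 1: What can she state plainly?

Blue light primes Dendra2 and red light converts it. This primed conversion can mark one larval spinal neuron with negligible signal in its neighbors, on an Olympus FV1200 without a beam-separating filter. With a 60x NA 1.30 silicone objective, the zone 20 µm deep in gel has an axial width at half maximum of about 4 µm, roughly a third of that with 405 nm. It is about twice as thick at 50 µm depth, and some conversion falls outside these widths.

Question 2: Can she keep her "because"?

No, she should offer it as a possibility. Needing both beams may concentrate conversion at their shared focus. Alternatively, 405 nm exposure may convert more protein and saturate the focus, although that is unlikely to explain the whole gap. Nor should she credit NA alone, since the lenses that confine less well also differ in magnification, design and delivered power. She can credit the setup as a whole.

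Question 3: What should she do to support its use in her fish?

She should use that objective and mount the target near the coverslip. She then sets 473 nm to 2–4 µW and 635 nm to 1–2 mW at the sample, and scans both together over a 4–5 µm circle, at 2 µs per pixel, for several seconds to a minute. In a spare larva, she converts several cells with each method at her working depth, to equal, unsaturated red brightness, and compares side views.

If both leave neighbors clean, she keeps 405 nm. If both spread, she tries a shallower target before considering a filter. If only blue and red light is clean, she adopts it and reports that comparison as her reason.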